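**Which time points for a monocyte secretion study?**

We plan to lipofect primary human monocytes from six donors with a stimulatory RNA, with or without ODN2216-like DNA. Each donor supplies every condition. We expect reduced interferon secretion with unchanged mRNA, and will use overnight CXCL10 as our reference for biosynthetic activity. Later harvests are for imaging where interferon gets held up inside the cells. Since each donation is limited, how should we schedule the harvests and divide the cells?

**Best answer**

Donor variability is the obvious concern, but running every condition within each donor already deals with it.

I'd look harder at the reference, because your schedule assumes that one protein represents all synthesis. A general shutdown can leave particular messages running. A reference drawn from those survivors hides the shutdown, and sends the investigation downstream of the real failure.

CXCL10 is such a survivor in THP-1 cells transfected with this DNA, where interferon translation and overall translation both fall. Primary monocytes show matching secretion and mRNA patterns, though the direct translation evidence is from the cell line. You could spend six donations searching for trapped interferon that was never made.

Normal CXCL10 won't establish normal synthesis, so give translation first claim on the cells:

- At six hours, pulse a small aliquot with 1 µg/ml puromycin for ten minutes. Immunoblot for puromycin against total protein staining. This gives only the global answer.
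- At eight hours, use the largest share for 10–50% sucrose gradients, after adding 100 µg/ml cycloheximide. Spike four fractions equally with foreign RNA and locate IFNB1 and CXCL10 by RT-qPCR.
- Keep small overnight wells for secretion and viability.

Include untreated cells and an equal-mass control with thymines in place of the terminal guanines. Commit later donors to imaging only if translation proves normal.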